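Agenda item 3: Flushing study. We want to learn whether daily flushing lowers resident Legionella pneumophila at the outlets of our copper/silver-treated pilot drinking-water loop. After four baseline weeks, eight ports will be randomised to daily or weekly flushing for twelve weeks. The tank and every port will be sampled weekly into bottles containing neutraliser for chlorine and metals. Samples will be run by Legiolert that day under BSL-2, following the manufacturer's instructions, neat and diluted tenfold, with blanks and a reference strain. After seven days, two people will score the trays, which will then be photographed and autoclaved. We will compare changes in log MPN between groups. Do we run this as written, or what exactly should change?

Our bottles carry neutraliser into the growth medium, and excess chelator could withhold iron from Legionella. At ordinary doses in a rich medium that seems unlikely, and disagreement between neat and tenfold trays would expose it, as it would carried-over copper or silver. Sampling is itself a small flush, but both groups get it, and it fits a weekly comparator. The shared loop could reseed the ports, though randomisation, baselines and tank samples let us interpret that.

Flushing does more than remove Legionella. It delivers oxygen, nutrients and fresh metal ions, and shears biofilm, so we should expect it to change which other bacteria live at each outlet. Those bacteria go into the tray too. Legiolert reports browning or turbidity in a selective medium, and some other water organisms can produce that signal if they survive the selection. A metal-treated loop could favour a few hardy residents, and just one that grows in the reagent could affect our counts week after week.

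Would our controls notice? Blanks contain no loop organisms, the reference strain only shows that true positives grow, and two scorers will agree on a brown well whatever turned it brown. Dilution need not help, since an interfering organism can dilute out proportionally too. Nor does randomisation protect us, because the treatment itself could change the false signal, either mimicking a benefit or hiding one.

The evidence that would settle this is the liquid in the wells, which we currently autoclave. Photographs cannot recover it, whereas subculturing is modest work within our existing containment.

What if the interfering organism lived at just one outlet? Each port has its own biofilm, so true positives from the tank or a neighbour would not vouch for it. With four ports per group, that outlet could drive our comparison, and a group-wide confirmation rate would leave it too high while marking sound ports down. Its community may also shift once flushing starts, so confirmation has to follow each location through time. Nor can we simply scale MPN by a confirmed fraction, because MPN is nonlinear in well counts and a saturated tray gives only a lower bound.

We cannot work out beforehand how large the error would be. We have only limited experimental evidence that false positives can repeatedly saturate trays at one point while another reads true. Testing a few wells per tray would expose that.

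Because false positives are a risk, we should test randomly chosen positive wells from every tray by L. pneumophila-specific PCR before autoclaving, throughout the study, and compare only confirmed results. If any fail, test that tray's remaining positives and recalculate MPN from the confirmed wells.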